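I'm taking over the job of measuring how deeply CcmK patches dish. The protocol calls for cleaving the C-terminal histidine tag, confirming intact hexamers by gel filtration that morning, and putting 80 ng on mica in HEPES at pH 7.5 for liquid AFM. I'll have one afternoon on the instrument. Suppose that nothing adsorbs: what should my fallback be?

Degraded protein would be the natural suspect, but the morning's gel filtration should already have excluded that.

What I'd really be choosing is a new way to grip something whose shape I need. A loosely knit structure can give way to a strong grip, so a fix that fills the image may also deform what's in it. My reflex would be 5 mM magnesium and several times more protein. With untagged CcmK, that can produce flat sheets, probably pinned against the mica. I'd record a depth of zero and believe that the troubleshooting had worked.

My fallback will therefore be uncleaved protein, which I must set aside before adding protease. Removing the tag could be the very reason for an empty surface, and keeping it supplies a flexible cationic attachment that probably lets the rims lift. I'll have MES ready at pH 6.5, without divalent cations, because histidines are mostly uncharged at 7.5. I'll deposit the same 80 ng on fresh mica and follow it for up to an hour, moving to pH 6.0 if needed. Depths will come from cross-sections through isolated, tagged patches.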